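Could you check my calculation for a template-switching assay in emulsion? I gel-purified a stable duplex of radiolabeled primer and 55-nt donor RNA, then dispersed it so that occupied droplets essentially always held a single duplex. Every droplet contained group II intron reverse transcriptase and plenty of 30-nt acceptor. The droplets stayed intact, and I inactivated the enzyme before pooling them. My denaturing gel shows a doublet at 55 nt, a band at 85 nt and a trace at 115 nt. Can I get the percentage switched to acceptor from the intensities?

Yes, the ordinary band ratio works here. Length becomes misleading when the enzyme can jump to a second donor molecule, or when free primer starts directly at a template end, because either can produce long cDNA without the intended switch. Your occupied droplets each held one purified duplex. An enzyme finishing that donor had no second donor within reach and no pool of spare primer, and it was inactive by the time the contents mixed. You do not need to sequence the bands to apportion them.

Subtract local background and measure both members of the 55-nt doublet together, since the upper one is expected from non-templated additions. Call that U. Add the 85-nt band to the 115-nt trace, which fits two successive acceptor copies, and call that S. Leave out unextended primer and incomplete donor copies.

Report 100 × S / (U + S) as the percentage of completed donor copies that switched. Each cDNA carries one labeled primer, so make no length correction, and use an exposure in which no band is saturated.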